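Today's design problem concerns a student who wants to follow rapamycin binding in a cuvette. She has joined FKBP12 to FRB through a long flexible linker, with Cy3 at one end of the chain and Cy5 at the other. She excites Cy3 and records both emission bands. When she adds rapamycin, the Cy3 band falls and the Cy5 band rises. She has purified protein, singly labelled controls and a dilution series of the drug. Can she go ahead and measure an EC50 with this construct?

Yes, she can. Let us be clear about why, since two dyes on a chain like this sometimes mean trouble.

The trouble arises when the signal comes from tryptophans quenching a dye and binding relieving that quenching. There you start with one N-terminal dye, followed by the tryptophan-rich domain. A second dye in the linker may add quenching that binding never releases, which weakens the response.

Now look at what she records. She excites one dye, and on binding its emission falls while the other dye's emission rises. That is energy transfer from a donor to an acceptor, or FRET. Both dyes are essential, and what matters is their separation and orientation. Counting tryptophans gives her no reason to reorder the domains. So she proceeds with an ordinary ratiometric titration.

First, she fixes the sensor concentration, keeping it well below the expected EC50 if the signal allows, so that the sensor does not use up the drug.

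Second, she prepares the series with the same amount of solvent in every sample, including one without drug, and waits until the readings stop changing.

Third, she subtracts buffer blanks from both channels. Her Cy3-only control tells her how much donor light leaks into the acceptor channel, and her Cy5-only control tells her how much acceptor is excited directly. She removes both contributions. She also adds rapamycin to each control to check that neither dye changes much by itself.

Fourth, she divides corrected acceptor emission by donor emission to get the ratio R.

Finally, she fits R = Rmin + (Rmax − Rmin)/(1 + (EC50/L)^h), where L is the drug concentration and h is the slope factor. She checks that the data reach both plateaus and repeats the titration with fresh dilutions. The midpoint is her sensor's EC50 under these conditions, and both dyes stay where they are.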